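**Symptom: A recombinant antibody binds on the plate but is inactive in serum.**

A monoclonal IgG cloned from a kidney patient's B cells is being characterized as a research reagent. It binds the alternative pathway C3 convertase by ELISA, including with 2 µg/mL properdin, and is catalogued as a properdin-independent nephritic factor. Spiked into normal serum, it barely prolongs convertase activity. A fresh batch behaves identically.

**Possible cause:** The catalog entry may be wrong. Properdin-inhibited antibodies can bind detectably at 2 µg/mL properdin while doing little in serum, which contains more. A single dose cannot distinguish them from independent antibodies, whose binding also declines.

**Remedy:** Test function without properdin before making another batch.

1. Add equal amounts of antibody to normal serum with and without Salp20, a properdin inhibitor, at 6.25 µg/mL of undiluted serum. If the patient's serum is available, test it alongside, mixed equally with normal serum.
2. Run convertase time courses on rabbit erythrocytes under C5 blockade, followed by a separate lysis step.
3. Average lysis at times when the control has returned to background. Expect about 30 and 40 minutes with active properdin, and 50 and 60 without.
4. Divide by the matching pooled normal serum value from that run. For each condition, use the healthy donors' mean ratio plus three standard deviations as the cutoff, after checking for outliers.
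5. Verify the pattern in properdin-depleted versus normal serum, comparing the size of the effects.

**Interpretation:** Strong stabilization without properdin and little or none with it indicates an inhibited antibody. Weak residual activity in normal serum is compatible with that assignment. Independence requires clear activity in both conditions. If neither shows activity, you have demonstrated only binding.

**Supporting check:** Assemble ELISA convertases with zero properdin and a series covering 0.5–4 µg/mL, ideally extending beyond half-maximal inhibition. Subtract the C3b-only signal, express results relative to zero properdin, and fit a three-parameter logistic curve. Compare the IC50 and its confidence interval with functionally typed IgG references. Inhibited antibodies should have lower values, but there is no validated boundary, and serum values may not transfer to purified IgG. Let function settle intermediate results, then correct the catalog if needed.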